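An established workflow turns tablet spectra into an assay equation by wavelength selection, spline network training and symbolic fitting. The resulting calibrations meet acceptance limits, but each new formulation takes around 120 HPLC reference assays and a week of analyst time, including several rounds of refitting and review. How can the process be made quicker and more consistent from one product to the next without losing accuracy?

Stop rediscovering the equation for each product. Fix the preprocessing, wavelengths and equation form for each active or formulation family, then refit only the coefficients with one script and preset acceptance criteria, leaving a single review.

To cut HPLC work, scan plenty of tablets and select 30 to 40 by Kennard-Stone, spanning batches and roughly 70 to 130% of label claim. Add ten at a time until error levels off, keeping 20 to 30 from independent batches for validation.

Replay this on past products first to see how few assays preserve accuracy. Run PLS alongside, and switch if it matches, since it also gives an explicit equation and is easier to maintain. Reserve the full search for formulations that fail. Symbolic fitting can vary even with a fixed seed, at least in pykan, so if identical reruns disagree, try a network with Chebyshev edge functions, which is already an equation. Put the revision through change control.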